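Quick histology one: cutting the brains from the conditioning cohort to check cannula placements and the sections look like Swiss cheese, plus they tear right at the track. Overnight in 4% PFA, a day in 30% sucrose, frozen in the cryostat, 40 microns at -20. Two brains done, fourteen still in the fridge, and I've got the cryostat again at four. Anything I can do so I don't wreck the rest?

That sounds like ice crystal damage from incomplete cryoprotection and slow freezing in the cryostat. The other fourteen should be fine if they haven't been frozen.

Check whether they've sunk in the sucrose. A whole rat brain usually needs two to four days, so give floaters fresh 30% sucrose and wait, even if that means losing today's slot. Trimming to a block around the cannula speeds things up.

If one has sunk, blot it dry and freeze it quickly in powdered dry ice, or in isopentane at about -40 °C for 30 to 60 seconds. Let it equilibrate in the cryostat for half an hour, and cut it at four before committing the rest.

The tearing should improve too. If it doesn't, use a fresh blade, cut slowly, try -18 °C, and collect directly onto charged or subbed slides so the track stays supported. If holes persist and the tissue feels soft or looks pink, suspect poor fixation and give the rest another day in PFA before returning them to sucrose. A vibratome is the fallback, since it avoids freezing altogether.

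Photograph the block face as you approach each cannula tip, which records the placement even if the section falls apart. Keep the first two brains' sections too, as they may still be scorable.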